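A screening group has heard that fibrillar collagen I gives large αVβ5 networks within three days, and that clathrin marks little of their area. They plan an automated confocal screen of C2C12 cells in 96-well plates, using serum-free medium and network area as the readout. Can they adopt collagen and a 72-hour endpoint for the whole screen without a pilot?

**Does the three-day timing cover this screen?**

No. It applies to C2C12 cells grown in serum, so serum-free medium calls for a check. Collagen remains the best bet, and the coating probably explains the early networks, but the mechanism is unknown. The roughly ten days quoted for vitronectin is not a matched comparison, and networks may form there much earlier.

**What should the software outline?**

It should find interconnected regions positive for αV and stonin1 and negative for vinculin, using shape to reject plaques and retraction fibers. In serum-grown cells, a clathrin mask loses around four-fifths of network area. Clathrin should be a separate output, calculated as its area inside each outline divided by the outlined area.

**What should the group do first?**

They should seed one batch without β5 overexpression at equal density in collagen and vitronectin wells, using the screen's medium and imager. After scoring the fraction of cells with networks at 24, 48 and 72 hours, they should commit the screen to a coating and endpoint that reliably show networks.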